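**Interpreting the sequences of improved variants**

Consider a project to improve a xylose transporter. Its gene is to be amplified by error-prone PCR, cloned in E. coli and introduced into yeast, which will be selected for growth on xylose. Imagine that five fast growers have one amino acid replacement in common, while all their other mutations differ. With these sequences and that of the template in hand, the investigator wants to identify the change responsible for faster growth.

Winners inherit whatever was already common in their library, and an error-prone PCR library can be dominated by one mutation before selection begins. A neutral change at starting frequency f appears in all k independent winners with probability f^k, or about 60% for five winners when f is 0.9. Recurrence alone therefore cannot identify the cause, and the template's sequence does not supply f. Sequence about four randomly chosen, unselected clones from the same pool. If they contain the replacement, it is probably background. Credit it only if, introduced alone into a sequence-verified parent, it improves growth on xylose.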